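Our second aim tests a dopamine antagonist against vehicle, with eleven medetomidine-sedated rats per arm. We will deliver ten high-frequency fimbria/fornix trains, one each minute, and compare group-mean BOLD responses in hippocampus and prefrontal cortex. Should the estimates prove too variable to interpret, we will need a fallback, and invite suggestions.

Reviewer's response: This plan treats each arm as one population. Where the same challenge yields two distinct outcomes, much apparent noise is really the distance between them, and cleaner acquisition won't reduce it.

Expect about half your sessions to have a sustained first hippocampal response, probably marking afterdischarges, followed by enlarged late responses. Besides widening your error bars, chance imbalance at this sample size typically shifts the contrast by a fifth of the gap between states, either way. A real drug effect could be lost.

Neither baseline correction nor omitting train one cures this. Specify now that a blinded analyst will class sessions by first-response recovery before any averaging. Compare treatments within class on each rat's mean of trains five to ten. If only the sustained class is large enough, use it and restrict your claim accordingly. Retain the whole-arm result and report class sizes, because the antagonist could influence the split.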